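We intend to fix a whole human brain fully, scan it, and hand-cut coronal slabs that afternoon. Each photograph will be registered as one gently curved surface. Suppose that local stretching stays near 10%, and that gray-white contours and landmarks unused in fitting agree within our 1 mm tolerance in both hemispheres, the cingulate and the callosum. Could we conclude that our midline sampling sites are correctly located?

**Best answer:** Fixation shrinkage is the usual objection, but yours precedes the scan.

More relevant is that you prescribe a single surface, and a wrong prescription pushes error into whatever remains adjustable. In spatial memory research, assuming too few points of attraction can similarly put the fitted ones in the wrong places.

For that to hurt you, the sides would have to lie at depths that one surface cannot reach, as can happen, probably through hemispheric sliding. You would then see mismatched contour patterns or displaced landmarks, especially medially. Your supposed result tests exactly those places, independently of the fit.

So yes, to your stated tolerance. A bilateral fit suffices when both sides and the midline align. Keep it and export the coordinates.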